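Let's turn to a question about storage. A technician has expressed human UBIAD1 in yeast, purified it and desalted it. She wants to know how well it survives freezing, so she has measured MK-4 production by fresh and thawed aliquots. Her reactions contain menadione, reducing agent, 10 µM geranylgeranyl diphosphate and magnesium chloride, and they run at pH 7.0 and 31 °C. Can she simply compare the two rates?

Yes, she can. You may remember that magnesium causes trouble when this enzyme is assayed in crude microsomes with about 100 nM donor. There, adding it depresses MK-4 synthesis from geranylgeranyl diphosphate, even though it boosts the geranyl and farnesyl reactions all the way to 30 mM. That is why we choose the supplement donor by donor.

But look at what is in her tube. She has purified, desalted enzyme from yeast, with a hundred times as much donor. Under those conditions magnesium stimulates the reaction, and her pH and temperature are appropriate too. Nobody has established why the two systems differ.

So she keeps her buffer. She subtracts the blank, makes sure both measurements fall in the linear range, and expresses each rate per milligram of protein. Thawed divided by fresh gives the fraction of activity retained.

Because reports from different labs disagree, verify conditions whenever you make a preparation of your own. Scan the pH, and titrate magnesium upward from zero with each donor you intend to use.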